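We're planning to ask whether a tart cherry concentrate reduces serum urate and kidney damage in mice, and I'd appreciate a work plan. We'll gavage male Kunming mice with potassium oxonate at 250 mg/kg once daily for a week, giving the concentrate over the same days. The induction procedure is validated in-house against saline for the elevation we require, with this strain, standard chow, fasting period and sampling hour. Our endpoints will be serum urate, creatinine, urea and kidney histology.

Your induction procedure can stay as written. With oral oxonate, I look out for short courses in chow-fed ICR mice, where 1.5 g/kg twice daily for three days or fewer fails to show a plasma rise at four hours. Supplementing with inosine is an option in that setting. Your week-long Kunming regimen is already validated under the conditions you will use, so oxonate alone is appropriate.

Begin with group sizes. Take the urate elevation and its variability from your in-house records, and power the experiment for the smallest reduction you would care about. If kidney protection is equally important, do the same for your main kidney endpoint and use the larger number.

Next, assign mice at random to saline, oxonate with vehicle, oxonate with concentrate, and oxonate with a reference drug such as allopurinol. Match the vehicle's sugar content to the concentrate, and give every group the same number and volume of gavages.

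Dose for seven days at consistent times, keeping a fixed interval between oxonate and treatment. Record body weight and food intake, and follow your approved welfare limits, since this model involves kidney injury.

On the final day, apply your usual fast and collect blood at the validated hour, rotating through the groups. Handle all serum identically. Fix the kidneys and have the sections scored by someone who doesn't know the assignments.

In the analysis, start by verifying that the oxonate group exceeds saline. Results with this inhibitor are not consistent between laboratories, so show that comparison in your report. Then estimate the concentrate's effect against oxonate with vehicle, giving confidence intervals for urate, creatinine, urea and histology. Report the kidney and urate effects separately, as improvement in both would not prove that one caused the other.

Order the animals and run your established seven-day regimen.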